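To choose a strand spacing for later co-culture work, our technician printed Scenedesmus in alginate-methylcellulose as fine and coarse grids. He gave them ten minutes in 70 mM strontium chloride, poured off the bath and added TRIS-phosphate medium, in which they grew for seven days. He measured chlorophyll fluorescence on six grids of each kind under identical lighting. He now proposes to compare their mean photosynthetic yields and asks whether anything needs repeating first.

These readings arise when a saturating flash raises chlorophyll fluorescence from its steady value, F, to a maximum, Fm′, in living algae. They can collapse over several days when Scenedesmus passes directly from strontium into RPMI-based medium, which is why such transfers need five minutes in algal medium first. His grids, however, went straight into their own TRIS-phosphate medium and stayed there, so no separate soak was needed. Nothing needs repeating. He should calculate (Fm′ − F)/Fm′ for each grid and compare the two means as planned.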